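It is easy to assume that a water-loving dye inside a lipid bubble behaves as it does in open water. Yet pyranine, which sheds a proton when lit, does so more slowly inside small neutral vesicles. It probably associates with the wall that was only meant to enclose it.

Biochemists meet a similar surprise with molecular tweezers, small compounds designed to keep two proteins apart. Some stick to the beads used to test them, and working inhibitors then appear useless. Both experiments go astray when the container or support is left out of the chemistry.

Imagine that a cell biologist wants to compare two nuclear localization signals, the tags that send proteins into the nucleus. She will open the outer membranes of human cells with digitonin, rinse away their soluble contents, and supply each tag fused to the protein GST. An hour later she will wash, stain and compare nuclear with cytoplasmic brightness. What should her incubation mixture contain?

Her experiment also has an overlooked support, the insoluble meshwork that survives rinsing. Across so much surface, feeble greasy and electrical attractions add up to a firm grip. Her fusions can lodge on cytoplasmic remnants as tweezers lodge on beads, brightening the region against which each nucleus is judged. Import would be understated, and the stickier fusion could seem to have the weaker tag.

Alongside 1 µM cargo, importins α and β, Ran, NTF2 and energy, she should include 0.01% Triton X-100. A detergent sounds hazardous to the nuclear envelope, and no analogy could establish a safe dose. At this trace level, however, nuclei can still accumulate cargo and keep antibodies out, while background falls slightly more than with 1% of the blocking protein BSA.

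Experience is limited to one cargo and cell line, so she should verify that her own nuclei exclude an antibody and a cargo-sized dextran after the hour. If they leak, she can lower the Triton or use a full 10 mg/mL BSA.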